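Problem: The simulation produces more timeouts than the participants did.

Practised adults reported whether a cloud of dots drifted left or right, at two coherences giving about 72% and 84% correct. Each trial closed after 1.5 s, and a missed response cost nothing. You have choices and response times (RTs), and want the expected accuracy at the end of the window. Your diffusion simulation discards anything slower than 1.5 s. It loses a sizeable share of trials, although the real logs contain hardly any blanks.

Let the decision bounds collapse over time, and expect accuracy to slide to roughly 50% at 1.5 s for both coherences. People who know the window appear to accept less evidence as it closes, even without a penalty. They nearly always answer, but their last answers are close to guesses. Truncated fixed bounds leave accuracy on a plateau that can be about 20 points too high. Raising drift variability enough to remove that plateau makes the excess timeouts worse.

To confirm the diagnosis, count omissions per person and coherence, then fit single trials with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Keep b1 ≥ 0 and grid-search a for the least squared error. Evaluate at 1.5 s and report the group confidence interval. Look for a steep fall, a near-chance endpoint and rare omissions together.

Findings differ between labs, so compare fixed and collapsing bounds yourself, with drift variability in both. Judge them on omissions and late accuracy as well as BIC.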